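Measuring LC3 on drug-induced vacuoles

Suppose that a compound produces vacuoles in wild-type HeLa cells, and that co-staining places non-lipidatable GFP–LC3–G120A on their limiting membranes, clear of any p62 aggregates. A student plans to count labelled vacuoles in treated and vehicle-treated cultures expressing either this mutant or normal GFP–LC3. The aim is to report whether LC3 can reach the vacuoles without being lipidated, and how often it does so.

A fluorescent ring or spot appears when a reporter becomes more concentrated on a structure than in the surrounding cytosol. G120A lacks the glycine to which lipid is attached, so its presence on a membrane reflects recruitment without its own lipidation.

Its absence is harder to interpret. In HeLa cells infected with poliovirus, dengue or Zika virus, the mutant is largely diffuse in the wild-type background but forms puncta when ATG5 is deleted. Such experiments need both reporters in knockout and parental lines.

In the present example, G120A is already confirmed on the target membrane in wild-type cells. There is no negative result for a knockout to overturn, and the ordinary comparison is sufficient.

The student should select cells with similar expression, identify vacuoles by the membrane marker, and score the number and fraction that carry GFP. Each reporter's vehicle count is subtracted from its treated count. The two responses are then reported side by side, with the conclusion that LC3 need not be lipidated to reach these vacuoles.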